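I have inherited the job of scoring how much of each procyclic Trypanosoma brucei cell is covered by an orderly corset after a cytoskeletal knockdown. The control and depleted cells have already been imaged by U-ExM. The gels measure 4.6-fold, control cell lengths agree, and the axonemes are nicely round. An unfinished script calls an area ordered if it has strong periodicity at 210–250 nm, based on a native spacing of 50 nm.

I need to replace that window before scoring anything. It comes from 50 × 4.6, but the corset tends to appear at about 300 nm, or sixfold, even when gel, length and axonemes all sit near 4.7-fold. One structure cannot calibrate another, and this script could call healthy cortex disordered.

The 300 nm figure has only narrow support, so I will check it here. Starting with controls, I will crop about ten level areas beside the coverslip and make mean projections of the corset layer only. In each Fourier spectrum I will scan across the stripe direction from about 185 to 460 nm, which is 0.8–2 times the prediction. The reciprocals of the main band's frequency limits give its period range. I will trust it if its inverse transform shows the microtubules and the leftover image mostly does not.

After repeating this on depleted cells, I can centre the window on the observed mean with room for patch variation. My summary will list period/50 nm as the apparent corset expansion alongside 4.6.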